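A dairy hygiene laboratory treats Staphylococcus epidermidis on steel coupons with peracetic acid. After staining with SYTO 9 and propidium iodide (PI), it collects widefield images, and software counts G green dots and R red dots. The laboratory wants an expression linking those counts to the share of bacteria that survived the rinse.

Start from where the dyes bind. SYTO 9 labels nucleic acids and the cell perimeter. PI enters damaged cells and replaces it on nucleic acids, but leaves the perimeter green.

Three populations follow. Intact cells (I) have green interiors. Damaged cells retaining nucleic acids (R) have red interiors. Damaged cells that have apparently lost them (H) are PI-negative green rings.

Widefield blur fills in the rings, so G = I+H. The measured green fraction is therefore (I+H)/(I+R+H), whereas the intact fraction is I/(I+R+H). Dividing gives an inflation of 1+H/I, which is twofold when half the green cells are hollow.

Since H cannot be negative, green sets an upper limit on survival among imaged cells, and red a lower limit on damage. Both limits fail if extracellular PI commonly gives intact cells red shells.

To obtain H, score treated, untreated and killed samples in separate channels by structured illumination microscopy. Support survival claims by plating. Evidence for rings is qualitative and differs between laboratories, so verify them for this organism and sanitiser.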